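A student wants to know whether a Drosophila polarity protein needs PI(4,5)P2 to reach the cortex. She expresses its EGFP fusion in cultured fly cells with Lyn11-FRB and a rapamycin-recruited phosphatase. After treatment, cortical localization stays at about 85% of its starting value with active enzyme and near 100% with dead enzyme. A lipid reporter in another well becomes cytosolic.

Question 1. What could her controls have missed?

The Lyn11-FRB anchor may itself reduce cortical localization. Both groups share it, percentages hide the starting level, and the reporter confirms only depletion. Evidence for this effect is narrow and comes from mammalian cells, so she must check her own.

Question 2. How should she check?

She should image untreated cells carrying the fusion alone, fusion plus anchor, all components or free EGFP, at matched expression, total DNA and timing. She then compares unnormalized L = 100 × M/(M + C), from mean membrane and cytosolic intensities. If EGFP gave 17 and the full system 20, complete release would leave 100 × 17/20, or 85%.

Question 3. What would test dependence without the anchor?

She can co-express constitutively active 5-phosphatase IV for roughly 14 hours, comparing it with inactive enzyme and fusion alone. Separate wells must confirm that, in fly cells, a PI(4,5)P2 reporter detaches and a phosphatidylserine reporter stays. Cortical loss only with active enzyme supports dependence but does not prove direct binding.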